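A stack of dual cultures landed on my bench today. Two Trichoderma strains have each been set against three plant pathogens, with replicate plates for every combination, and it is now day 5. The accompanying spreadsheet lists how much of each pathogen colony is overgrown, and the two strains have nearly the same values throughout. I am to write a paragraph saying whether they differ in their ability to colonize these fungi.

Every value in that spreadsheet was scored from above. From there, a thin web and a thick mat can cover the same area, and Trichoderma creeping between colony and agar is invisible. I cannot yet call these strains alike. Nor can I adjust the scores, since the error varies with the host and the evidence is too slight for a correction factor. Cutting down through a spare contact zone should help show where the hyphae run.

For the comparison itself, I need each pathogen colony whole, right down to the agar, with any Trichoderma on top but none from beyond its edge. After weighing, freezing and grinding it, I'll extract a weighed aliquot and count a single-copy Trichoderma target by absolute qPCR, using specific primers and known standards.

The colony total is copies per reaction × dilution factor × (elution volume/template volume) × (harvest mass/aliquot mass). Within each pathogen, a gap of d between the strains' mean log10 totals means a 10^d-fold difference. I'll note sporulation too, since spores add DNA. My paragraph can wait for those numbers.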